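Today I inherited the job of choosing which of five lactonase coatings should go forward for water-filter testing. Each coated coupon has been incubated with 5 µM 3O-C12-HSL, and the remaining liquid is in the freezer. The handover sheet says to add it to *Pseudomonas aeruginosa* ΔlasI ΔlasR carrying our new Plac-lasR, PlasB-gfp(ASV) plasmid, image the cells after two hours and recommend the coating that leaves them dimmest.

My ranking depends on darkness meaning that signal was destroyed. If Plac-lasR supplies no usable receptor, as can happen in this species, every coating will look excellent. I will use a ΔlasI host with its native lasR unless the double mutant proves responsive. Evidence from different labs is mixed, so I will give both strains solvent or 1 µM signal and compare them about six hours later.

Next I need a calibration. A saturated sensor could hide substantial degradation, and I cannot assume where saturation begins. I will run log-spaced standards from 1 nM to 10 µM or beyond, establish the plateau and fill in around the midpoint. Coupon samples, including an uncoated control, will be diluted into that responsive range.

Reading at two hours could make residual signal look absent. With a half-life that may approach six hours, GFP(ASV) settles slowly and lingers afterward. I will start with uninduced exponential cells and follow intensity, fraction ON and growth for six hours or more. Then I can rank coatings by the concentration remaining.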